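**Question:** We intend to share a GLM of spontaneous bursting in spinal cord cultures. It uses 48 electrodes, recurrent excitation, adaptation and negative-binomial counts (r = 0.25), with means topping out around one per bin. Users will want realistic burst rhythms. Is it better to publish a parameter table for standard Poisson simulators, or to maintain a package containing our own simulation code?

**Best answer:** A table carries over a recurrent model's averages while letting its variability change. That matters when activity can hold itself at maximum, because variability there mostly provides chances to fall.

During your bursts, Poisson users would have only a fifth of the fitted variance, and fewer silent bins. They might report long active phases that your model never generates.

For cortical cultures, overdispersion seems primarily to close bursts: unchanged weights under Poisson burst frequently and at greater length, whereas weights refitted under Poisson seldom burst. Suspect the same in spinal networks until you have checked.

Choose the package, with the sampler documented as Poisson(gλ), where g comes from Gamma(shape 0.25, scale 4) independently for each electrode and bin. If you also offer the table, run both samplers freely and publish the measured differences in duration and interval beside it.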